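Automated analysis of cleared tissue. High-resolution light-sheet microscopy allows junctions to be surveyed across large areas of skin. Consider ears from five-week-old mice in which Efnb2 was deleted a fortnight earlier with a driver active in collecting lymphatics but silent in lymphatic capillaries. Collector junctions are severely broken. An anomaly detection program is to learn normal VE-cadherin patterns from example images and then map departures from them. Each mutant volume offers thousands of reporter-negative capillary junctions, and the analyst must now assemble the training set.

The training set should come entirely from tamoxifen-treated control littermates. Reporter-negative capillaries in mutants are tempting examples, but they empty into damaged collectors, and this can disorder their buttons within two weeks in otherwise unchallenged skin. A program trained on them may learn the lesion as normal and report that damage stops at the edge of Cre activity.

First divide each network into capillaries and collectors using blind ends, valves and position. LYVE1 alone is unreliable because mutant collectors can acquire it. Train one model per segment type, since interrupted staining is normal only in capillaries. Apply both models to mutants and to controls withheld from training, and compare the flagged fraction per animal. Confirm capillary flags by measuring button length, spacing and orientation.

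The evidence for this secondary effect consists of juvenile ear images, so its frequency is unknown, and reduced flow remains a presumed cause. To check it, verify that flagged capillaries are unrecombined, image earlier ages to see whether collectors fail first, and measure tracer drainage in living animals.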